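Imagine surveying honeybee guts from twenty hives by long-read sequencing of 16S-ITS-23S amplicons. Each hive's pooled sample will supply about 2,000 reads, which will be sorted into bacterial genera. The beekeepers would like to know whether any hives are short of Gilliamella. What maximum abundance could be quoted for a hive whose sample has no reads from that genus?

If reads sample bacteria fairly, a genus with share p escapes N reads with probability (1−p)^N. Equating this to 5% gives p ≈ 3/N. But reads represent only what survives the workflow, which can erase an abundant genus in one sample yet detect it in others. This is sparsely documented and differs from lab to lab, so verify fair sampling yourself. Process duplicate known mixtures containing Gilliamella. If both return all members in roughly the right proportions, quote 0.15% for those strains. If not, state "not detected by this workflow" and await an independent assay before setting any maximum.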